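When does collecting more data fail to help? Imaging more Toxoplasma cysts won't restore a protein that detergent in the staining buffers has washed from their edges. Older cysts are especially susceptible, so extra images only strengthen the false impression that the protein migrates inward.

Likewise, repeating assays on the bead-isolated kinase aPKC keeps making its regulators look dispensable. Isolation probably removes the ADP whose slow departure they appear to accelerate, so ADP must be reloaded. Each sample has changed before measurement begins.

**Exercise**

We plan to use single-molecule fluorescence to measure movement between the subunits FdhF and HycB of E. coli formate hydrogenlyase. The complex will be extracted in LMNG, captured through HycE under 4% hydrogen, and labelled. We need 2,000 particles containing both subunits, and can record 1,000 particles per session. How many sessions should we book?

**Solution**

Answering "two" assumes that every particle stays complete, but purification depletes the least firmly attached parts. Like the cyst protein and the ADP, FdhF goes missing beforehand, possibly because hydrogen reduces its binding partner HycF. Almost every recorded particle would be useless.

This enzyme keeps hydrogenase activity under hydrogen, but keeps appreciable FdhF when purified in air, despite [NiFe] damage. Work in air from lysis onward, and confirm that FdhF co-elutes with the Hyc subunits. Occupancy will be partial, so measure the fraction, f, of particles carrying both labels. Book at least 2/f sessions, and attribute any movement to the air-exposed complex.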